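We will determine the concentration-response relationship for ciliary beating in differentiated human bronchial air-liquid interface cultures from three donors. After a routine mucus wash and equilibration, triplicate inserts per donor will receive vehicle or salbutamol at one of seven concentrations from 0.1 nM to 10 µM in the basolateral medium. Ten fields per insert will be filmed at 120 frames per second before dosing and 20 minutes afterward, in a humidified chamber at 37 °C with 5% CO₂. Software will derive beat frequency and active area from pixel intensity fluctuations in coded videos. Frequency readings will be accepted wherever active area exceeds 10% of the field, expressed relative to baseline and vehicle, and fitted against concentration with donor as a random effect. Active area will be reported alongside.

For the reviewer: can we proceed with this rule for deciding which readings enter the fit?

The 10% threshold is applied after dosing as well as before, so salbutamol could in principle influence which fields qualify. If it brought sluggish patches into detectable motion, high-dose inserts would contribute slow fields that vehicle inserts lose, flattening the curve. For this to matter, however, a fair share of fields would have to lie near the cutoff. Washed, well-differentiated cultures should mostly sit above it, and twenty minutes is far too short to change the number of ciliated cells. The main expected effect is faster beating of cilia that already move. Since active area is reported alongside frequency, substantial recruitment would also be visible.

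A second possibility is that faster cilia are detected less reliably and drop out at high concentrations. Filming at 120 frames per second resolves frequencies up to 60 Hz, comfortably above the roughly 10 to 20 Hz expected, so this is unlikely. The threshold also concerns how much of the field moves, and it does not directly select for a large or small frequency response.

Conditions at the apical surface could alter the pixel signal as well. Adding liquid there would change the optics and the load on the cilia, but the drug is given basolaterally. Moving mucus can register as activity, but the wash reduces it, and the vehicle inserts capture its reaccumulation and any settling after handling. Salbutamol may itself increase surface hydration, though any resulting change in beating is part of the tissue's response. Cooling, drying and pH drift are controlled by the chamber.

Donors will probably vary in ciliation, so one may lose more fields than another. Each donor receives every concentration and each insert has its own baseline, so that should mainly cost precision without creating a dose trend. A fixed rule applied to coded videos also leaves little room for selective exclusion. Removing the threshold would admit nearly motionless fields, where the software may assign a frequency to noise.

I am reasonably confident that the rule removes unreliable readings without materially distorting the concentration-response relationship. Proceed with it as written.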